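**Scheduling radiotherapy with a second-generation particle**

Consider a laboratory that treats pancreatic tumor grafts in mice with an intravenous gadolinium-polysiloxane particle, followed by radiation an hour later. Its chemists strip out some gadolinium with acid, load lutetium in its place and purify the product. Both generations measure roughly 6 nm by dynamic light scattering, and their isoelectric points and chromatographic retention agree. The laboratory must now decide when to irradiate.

A reprocessed particle needs its own interval, because such agreement does not demonstrate equal clearance. Processing can remove the smallest particles, which contribute little scattered light. The resulting 1–2 nm shift may go unseen while slowing renal filtration markedly.

Size is therefore checked by Taylor dispersion with ICP-MS detection. Gaussian components separate particles from fragments, and each yields D = r²t/(24σ²) from capillary radius r, mean elution time t and temporal variance σ². Diameter is kT/(3πηD), for thermal energy kT and viscosity η.

The deciding measurement, however, is made in animals, since evidence linking processing, size and clearance remains sparse. Both generations are given at treatment dose, and groups of at least three mice are sampled at 1, 4 and 24 hours and 7 days. Each metal is assayed in blood, tumor, kidney, liver, spleen and in-field tissues. A suitable interval combines sustained tumor content with depleted blood and neighboring tissue. Irradiating at peak uptake can be many hours premature, as circulating particles may also sensitize healthy organs.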